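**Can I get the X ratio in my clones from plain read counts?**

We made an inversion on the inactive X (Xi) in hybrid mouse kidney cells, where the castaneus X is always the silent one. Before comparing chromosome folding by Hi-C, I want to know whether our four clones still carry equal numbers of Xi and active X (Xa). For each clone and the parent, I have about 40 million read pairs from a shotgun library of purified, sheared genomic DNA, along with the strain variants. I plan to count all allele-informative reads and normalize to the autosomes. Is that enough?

**Best answer**

Yes, your plan is sound.

Counting everything causes trouble when the reads come from a Hi-C library. There, pairs joining two sites on one chromosome can overrepresent the Xi, plausibly because of its folding, and the excess can be larger in an edited clone than in its parent. With such data you would count only pairs joining different chromosomes. Your libraries, however, were made from purified, sheared DNA. No contacts were captured, so that bias has no way in, and you can treat the reads as ordinary coverage.

1. Align each library in a way that accommodates both strains, for example to a reference with their SNPs masked. Remove duplicates and require a mapping quality of at least 30.
2. Assign fragments to a strain by the variants they cover. Count each fragment once, and discard those with conflicting or no allelic evidence. Keep the normal pairs whose mates map close together, since they are nearly all of your data.
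3. Tabulate castaneus counts, I, and the other strain's counts, A, for every chromosome.
4. Look at I/A for each autosome and leave clear outliers out of the baseline. Do this for the parent too, because it may already be aneuploid.
5. Calculate Xi/Xa = (I on X / A on X) / (summed autosomal I / summed autosomal A). The denominator corrects any general tendency of one strain's reads to map better.
6. Normalize the individual autosomes in the same way, and see whether the X falls outside their spread.

A balanced clone should sit near 1. Expect about 2 with an extra Xi, 0.5 with an extra Xa and 0 after Xi loss, while mixed cultures fall in between. A clear departure in these libraries deserves follow-up as a real change in DNA abundance.

The ratio cannot separate one copy of each X from two of each, so add a karyotype if you need absolute numbers.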